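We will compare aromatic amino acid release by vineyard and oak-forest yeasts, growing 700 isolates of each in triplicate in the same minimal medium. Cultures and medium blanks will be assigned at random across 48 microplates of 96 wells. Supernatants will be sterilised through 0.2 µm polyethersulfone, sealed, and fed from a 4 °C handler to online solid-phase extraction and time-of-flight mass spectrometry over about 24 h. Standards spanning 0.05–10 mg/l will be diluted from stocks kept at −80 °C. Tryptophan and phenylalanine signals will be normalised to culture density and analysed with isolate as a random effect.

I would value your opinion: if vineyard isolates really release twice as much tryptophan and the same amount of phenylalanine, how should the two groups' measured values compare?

The design is well suited to detecting a twofold difference. Both groups grow in the same medium, the blanks establish background, and normalising to density allows for differences in final biomass. Treating isolate as a random effect correctly makes the 700 isolates per habitat the units of comparison, which should give precise group means even with considerable variation among strains.

Some supernatants will wait about a day before injection, so it is reasonable to ask whether they lose analyte, particularly tryptophan, which is the more easily oxidised of the two. To distort the comparison, the loss would have to be substantial and fall more heavily on one group. Neither is likely here. Filtration removes the cells that could consume amino acids, sealing limits evaporation, and both compounds are ordinarily stable for a day at 4 °C. Random assignment also spreads vineyard and oak samples across early and late plates. Even if the last plates lost 10% of their signal, through decay or instrument drift, both means would fall by about the same proportion, leaving their ratio intact and adding only a little scatter.

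The measured values should therefore follow the real difference. After blank correction and normalisation, vineyard isolates should show about twice the tryptophan of oak-forest isolates, while the phenylalanine ratio should be close to one.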